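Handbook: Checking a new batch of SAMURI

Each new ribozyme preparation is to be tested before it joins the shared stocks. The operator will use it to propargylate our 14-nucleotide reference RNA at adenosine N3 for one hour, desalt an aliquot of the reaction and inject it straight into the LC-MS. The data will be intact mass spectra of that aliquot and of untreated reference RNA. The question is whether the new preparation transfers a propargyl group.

Use the ordinary gain of 38 Da for this test. Short RNA carrying this adduct reads +28 Da after denaturing gel purification, and stored or long-incubated samples should also be searched for that lighter form. Whether the workup causes the change or just allows time for it is unsettled. Here the aliquot goes directly from a one-hour reaction to the instrument, so neither possibility affects the expected mass.

1. Calculate the mass of the reference RNA and add 38 Da. This is the net gain from one propargyl group. Use either average or monoisotopic masses throughout, to match your software's output.

2. Reserve the instrument before starting the reaction. The test describes the product at one hour, so the aliquot should not wait in a queue.

3. Run the untreated RNA. Its spectrum gives you a measured starting mass and reveals impurities that you might otherwise attribute to the ribozyme.

4. Withdraw the aliquot at one hour, desalt it and inject it with the same settings. Desalting matters because a potassium adduct also adds about 38 Da. Prepare the untreated RNA in the same way, so that it can reveal salt carryover.

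5. Deconvolute both spectra and subtract the starting mass from the product mass. A new species at +38 Da is the expected propargylated RNA. Signal remaining at the starting mass is unreacted substrate.

6. Record the shift, the reaction time and the injection time, so that later batches can be checked on the same terms. If no product appears, check the cofactor and reaction setup, then repeat alongside a working ribozyme stock to locate the fault.

When the reaction shows a clear +38 Da product that the untreated RNA lacks, record the preparation as active and add it to the shared stocks.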